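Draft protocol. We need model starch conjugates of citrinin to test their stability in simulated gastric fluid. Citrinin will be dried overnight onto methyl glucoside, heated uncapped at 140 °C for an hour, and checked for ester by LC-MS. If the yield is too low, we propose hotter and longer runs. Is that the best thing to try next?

Comments. Leftover water is the usual suspect in a poor condensation, but overnight drying and open vials make it unlikely here.

The fallback varies the conditions while keeping a proxy reactant. When a proxy favours different chemistry from the real material, pushing harder may just accelerate the wrong reaction. Methyl glucoside consumes citrinin with barely any identifiable conjugate to show for it, for no known reason. Harsher runs could waste more toxin and suggest, falsely, that the conjugates can't be obtained. Change the carbohydrate and the target instead.

1. Dry 200 µg citrinin onto 100 mg soluble starch, keeping the original heating and adding controls of each alone.
2. Release the conjugates with 100 µL heat-stable α-amylase in 2 mL water, at 95 °C for 30 minutes.
3. Confirm m/z 369.154 and 531.207, which reflect loss of water and CO₂. Expect almost no intact ester.
4. Use this digest in the gastric test, and follow those two ions.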